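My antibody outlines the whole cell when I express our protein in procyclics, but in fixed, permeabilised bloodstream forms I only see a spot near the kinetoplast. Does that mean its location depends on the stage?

Not necessarily. In bloodstream forms, the fixed VSG coat can hide a surface protein from antibodies, leaving only the flagellar pocket or endosomal pool visible. Warm formaldehyde fixation probably cross-links the coat into a barrier that detergent cannot open. Procyclics lack VSG, and overexpression there can also push a pocket protein onto the surface.

- Test masking first. Wash cells in ice-cold PBS with glucose, fix in 3% formaldehyde at 0°C for 10 minutes and compare with your usual fix. Methanol at -20°C for 10 minutes is a fallback. If an outline appears, the surface pool was probably hidden.
- Check independently with a fluorescent tag in both stages, at similar expression levels and preserving targeting signals.
- Confirm that the spot disappears on knockdown, and co-stain with tomato lectin to mark the pocket and endosomes.

If the tag also stays in that spot only in bloodstream forms, a real stage difference is likely.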